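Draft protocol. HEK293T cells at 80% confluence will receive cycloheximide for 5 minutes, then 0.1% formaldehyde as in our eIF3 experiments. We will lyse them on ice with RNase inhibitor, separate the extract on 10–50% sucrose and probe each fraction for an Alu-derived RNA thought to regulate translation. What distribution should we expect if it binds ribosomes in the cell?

Comments. Degradation is the usual fear, but cold lysis with inhibitor addresses that.

My concern is that conditions chosen for one complex must carry another through extraction and separation. The frailest interactions fail first under such treatment, unnoticed. In mitochondrial import assays, for example, precipitating and unfolding a protein can reduce its uptake, probably by also removing helpers bound to it.

Here, eIF3 may stay on ribosomes while the RNA is removed. Expect much of it in light fractions even if it binds, which would understate the association. Retaining a labile RNA can take about 2% formaldehyde, twenty times your dose, so revise as follows.

1. Compare 0, 0.5, 1, 2% and one higher dose, each for 10 minutes at room temperature, and quench with 100 mM glycine.
2. Add five 10-second rounds of sonication on ice. Fixed cells need it, and their polysomes survive.
3. Plot the RNA's share at 40S and heavier against dose.
4. Work at the plateau, or just below the dose where lysis fails, and tolerate broader peaks.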